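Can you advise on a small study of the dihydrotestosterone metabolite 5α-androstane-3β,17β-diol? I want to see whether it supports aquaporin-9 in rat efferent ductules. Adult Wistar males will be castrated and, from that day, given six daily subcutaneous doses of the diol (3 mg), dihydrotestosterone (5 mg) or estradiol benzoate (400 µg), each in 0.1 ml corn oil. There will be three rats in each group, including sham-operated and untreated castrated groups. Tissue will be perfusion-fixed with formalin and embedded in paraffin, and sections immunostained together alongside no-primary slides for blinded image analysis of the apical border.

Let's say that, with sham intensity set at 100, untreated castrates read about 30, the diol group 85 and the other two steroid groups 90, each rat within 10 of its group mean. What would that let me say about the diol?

If the conclusion proved wrong despite clean controls, the unseen step would most plausibly be the injection. All three steroid groups receive corn oil and untreated castrates do not, so an oil effect would mimic three similar rescues. Corn oil contains plant sterols and fatty acids, and injections cause some stress. To explain the result, however, 0.1 ml daily would have to supply most of a 55-point recovery in animals without testes. That volume carries roughly a milligram of sterols with very weak hormonal activity at most, against milligrams of active steroid. A small contribution is possible, but near-complete rescue is unlikely. An oil-only castrate group would measure it directly.

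A second error could enter at interpretation. Three milligrams daily is a pharmacological dose, and some diol can be oxidised back to dihydrotestosterone. Since both the androgen and the oestrogen work here, staining cannot distinguish that route from direct action at oestrogen receptors. This limits claims about mechanism, but leaves the effect of administering the diol intact.

The result would therefore support saying that the diol, given in oil at this dose, largely maintains apical aquaporin-9 immunostaining after castration. Treated rats lie at 75–95 against 20–40 for untreated castrates, and about 80% of the loss is prevented. Maintenance is the appropriate word because dosing starts at castration. The data would not establish equal potency with the other steroids, the receptor involved, or a role for the diol at its natural concentration.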